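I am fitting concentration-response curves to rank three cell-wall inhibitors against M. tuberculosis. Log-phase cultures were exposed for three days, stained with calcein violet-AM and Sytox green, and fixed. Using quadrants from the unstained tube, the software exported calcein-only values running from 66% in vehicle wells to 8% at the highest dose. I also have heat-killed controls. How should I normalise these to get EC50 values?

Redraw the live gate before fitting anything. Display a dual-stained vehicle well and extend the Sytox boundary around its entire live population, retaining the calcein cutoff from unstained cells. Growing controls should come out near 90–95% even after fixation, so 66% suggests that ordinary green background is being counted as injury. Rescaling 66 to 100 will not reliably repair this, because the share misclassified can change with dose and shift the midpoint.

Next, outline the dual-stained, heat-killed cells as dead, assign the remaining upper area to double-positives, and apply identical gates to every well. If the vehicle stays low, check whether those cells had stopped growing. The expected range is based on one strain under one laboratory's conditions, so test your template on a fresh culture mixed with known proportions of killed cells.

Then calculate 100 × treated calcein-only fraction / same-day vehicle fraction, and fit a four-parameter logistic curve against log concentration. Report the results as EC50 values for staining. Ranking the compounds by killing requires colony counts, since calcein-positive cells may be unable to regrow.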